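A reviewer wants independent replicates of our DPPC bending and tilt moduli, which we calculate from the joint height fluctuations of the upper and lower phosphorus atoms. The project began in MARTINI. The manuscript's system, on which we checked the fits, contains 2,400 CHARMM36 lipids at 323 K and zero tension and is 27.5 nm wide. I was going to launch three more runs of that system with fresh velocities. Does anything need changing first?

Two leaflets ripple as one sheet only below a decoupling wavevector, qd, so a box must supply enough modes in that range. Trouble comes when a size chosen for MARTINI DPPC, with qd near 1.1 nm⁻¹, is carried into CHARMM36, with qd near 0.82. You checked yours in the production force field, and its width provides seven distinct magnitudes below 0.9qd. Keep it as it is.

1. Start from well-separated frames with new velocities, and discard the beginning of each run until the slowest undulation has lost its memory.
2. Sample each replicate for as long as the original.
3. Calculate C(q) = Re⟨h₊(q)h₋(q)*⟩ from the Fourier amplitudes of the phosphorus surfaces.
4. With L as the box width, fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] for the bending modulus κ, tilt modulus κθ and qd. Keep q below 0.9 times the fitted qd.
5. Check that equivalent wavevectors agree and that trimming the range changes little.

Then give the reviewer the mean and spread of each modulus across runs.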